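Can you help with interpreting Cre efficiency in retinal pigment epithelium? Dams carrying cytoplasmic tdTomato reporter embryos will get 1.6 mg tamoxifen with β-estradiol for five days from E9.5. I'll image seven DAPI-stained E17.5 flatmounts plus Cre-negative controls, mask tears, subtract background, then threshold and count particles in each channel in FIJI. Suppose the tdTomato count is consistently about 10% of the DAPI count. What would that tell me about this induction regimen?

It would show that the regimen induces recombination, assuming clean Cre-negative controls, but not that efficiency is 10%. The true labelled fraction could be much higher.

The two channels count different things. DAPI nuclei are mostly separate, whereas cytoplasmic tdTomato fills tightly packed cells, so labelled neighbours merge into one particle. Cells recombined from E9.5 also divide into adjoining patches. A ten-cell patch scores once against ten nuclei, and heavier labelling can even lower the particle count. All seven flatmounts share this bias, so consistency won't exclude it.

Instead, segment the nuclei in the epithelial plane and score each for tdTomato, checking a few fields by hand before changing the dose.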